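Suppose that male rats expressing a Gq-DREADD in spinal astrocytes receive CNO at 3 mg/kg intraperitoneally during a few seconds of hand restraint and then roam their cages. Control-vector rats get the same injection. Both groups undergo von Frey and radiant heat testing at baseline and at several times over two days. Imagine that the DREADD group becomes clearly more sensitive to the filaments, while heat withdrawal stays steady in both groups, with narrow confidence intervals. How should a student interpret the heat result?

Question 1. When can an unchanged threshold give a false picture of what spinal astrocytes do?

It can mislead when the cells were activated under anesthesia. Male rats that receive CNO while lying untouched under brief, deep isoflurane fail to develop the mechanical hypersensitivity seen after awake dosing, even when they are tested fully alert. The state of the animal at dosing is therefore the first thing to check.

Question 2. Does that concern apply to these rats?

It does not. They were held by hand for the injection and then moved around normally, so no anesthetic overlapped with activation. Their mechanical response, absent in the control-vector group, also shows that CNO reached the receptor and changed behavior in the very animals tested with heat.

Question 3. What should the student conclude?

The heat result is a real null for this treatment, and it matches the expected pattern, in which awake activation lowers mechanical thresholds and leaves heat thresholds alone. The student should report mechanical hypersensitivity without a detectable change in heat sensitivity, give the confidence intervals, and keep the dosing procedure as it is.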